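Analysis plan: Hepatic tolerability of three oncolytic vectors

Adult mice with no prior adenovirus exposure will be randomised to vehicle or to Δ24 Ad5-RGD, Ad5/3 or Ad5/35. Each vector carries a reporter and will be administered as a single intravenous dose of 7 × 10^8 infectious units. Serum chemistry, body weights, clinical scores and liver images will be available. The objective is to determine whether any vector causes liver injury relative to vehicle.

**Primary assessments.** All four groups will be bled at approximately 12 hours and at one common time between 48 and 72 hours. These assessments carry equal weight. The earlier captures the enzyme rise accompanying Kupffer cell death, attributed to incoming capsids. The later captures potentially severe injury linked to viral gene expression. A terminal sample alone could miss resolved damage, while an early sample alone would precede late damage.

**Timing check.** A preliminary series will compare treated and vehicle animals at 6, 12, 24, 48 and 72 hours. This is necessary because 12 hours is not an established maximum, and laboratories differ on late toxicity. The early-only course of some vectors has narrow support in female BALB/c mice and will not be assumed. Both windows will be retained regardless.

**Exposure and welfare.** Physical particle doses will be tabulated beside infectious units to reveal unequal capsid loads. Lethargy, prostration and bluish extremities will be scored 10–30 minutes after dosing. Weighing and observation will continue through 72 hours under predefined humane endpoints. Early euthanasia will be reported as an outcome.

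**Measurements.** ALT and AST will indicate hepatocyte injury. LDH will serve as a nonspecific indicator of Kupffer cell death, supported where feasible by flow cytometry in satellite animals at 12 hours. Similar ALT values alone will not establish similar toxicity.

**Statistics.** Each enzyme will be analysed at each time by one-way ANOVA with Dunnett's test against vehicle. Secondary comparisons between vectors will use Tukey's test. Times will not be pooled, and reporter signal will be summarised separately as a measure of expression.

**Interpretation.** A finding of no detected liver injury will require unremarkable enzymes in both windows, with consistent weights and clinical scores. Conclusions will cover first doses only. They will not establish patient safety, because human adenoviruses replicate poorly in mice.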